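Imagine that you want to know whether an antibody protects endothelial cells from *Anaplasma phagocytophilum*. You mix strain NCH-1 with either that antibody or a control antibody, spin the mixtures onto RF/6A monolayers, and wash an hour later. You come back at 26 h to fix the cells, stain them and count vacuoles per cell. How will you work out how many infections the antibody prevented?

A quick subtraction would treat the vacuoles you see as the infections that took place, and it would miss most of them. Think about what goes on while you are away. At around 18 h, vacuoles begin expelling their bacteria, and they carry on for hours. An emptied vacuole drops out of your count. Meanwhile, the escaped bacteria found little vacuoles nearby, and those never came from your inoculum. The losses outweigh the gains, so by 26 h you should expect only about a quarter as many vacuoles per cell as you would with release blocked.

Your question concerns the first round of infection, so preserve that round. At 16 h, put chloramphenicol into both the test and control wells at 105 µM, which is 34 µg/mL, and leave it until you fix. The vacuoles stay full, and no second round starts.

Now each vacuole stands for one successful infection. Subtract the test count from the control count to get infections prevented per cell, and divide that difference by the control count to get the fraction blocked.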